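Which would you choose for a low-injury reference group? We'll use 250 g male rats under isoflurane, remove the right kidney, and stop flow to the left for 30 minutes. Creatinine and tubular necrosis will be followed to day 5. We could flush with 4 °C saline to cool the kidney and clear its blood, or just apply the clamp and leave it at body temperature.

Your first option changes two things, the temperature and the liquid bathing the cells. Cooling slows metabolism, but oxygen-starved cells also struggle to expel sodium, and taking away their buffered surroundings probably makes them swell. With saline standing in for blood, your supposedly protected group could be the sicker one, making other treatments look better than they are.

Just clamp. Thirty warm minutes is mild in male rats, with creatinine falling by day 3 and necrosis resolving around day 5. A cold saline flush can raise the peak and keep the damage going through day 5. Not every lab finds this, so compare both in a pilot with shams, scoring histology on days 3 and 5. If washout later becomes necessary, use HTK preservation solution at 4 °C. It injures less than saline, although it isn't known to beat no flush.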